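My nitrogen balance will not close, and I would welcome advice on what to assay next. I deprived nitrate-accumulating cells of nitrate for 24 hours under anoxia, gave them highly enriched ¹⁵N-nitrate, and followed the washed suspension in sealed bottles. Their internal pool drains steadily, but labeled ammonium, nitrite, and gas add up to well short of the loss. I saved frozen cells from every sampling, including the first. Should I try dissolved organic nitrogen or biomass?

Labeled products can account only for the labeled part of a pool, whereas a total nitrate assay follows all of it. Some cells empty their reserves within a day and others need more than two, so yours may have begun with as much old nitrate as tracer. Test that before either new assay.

1. Break open three or more of your earliest samples by freezing and thawing them repeatedly. Subtract nitrate carried over in the surrounding liquid.
2. Quantify ¹⁵N-nitrate and total nitrate in the same extracts, and divide the first by the second to get f. Do this for each batch, because the evidence on typical values is too sparse to borrow one.
3. Divide every product's increase in excess ¹⁵N by f, counting two labeled atoms for each ³⁰N₂. Add the results and compare them with the total nitrate lost. At f = 0.5, an apparently half-closed balance is complete.
4. Use your later samples to confirm that f stayed level, as this calculation requires. Recovery clearly above 100% means that a measurement or assumption is wrong.

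Turn to organic nitrogen and biomass if the remaining deficit exceeds your uncertainty, including that in f.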